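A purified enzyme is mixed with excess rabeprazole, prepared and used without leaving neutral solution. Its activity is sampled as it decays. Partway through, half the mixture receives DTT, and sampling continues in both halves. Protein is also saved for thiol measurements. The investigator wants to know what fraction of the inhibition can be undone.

Start with what creates the curve. Excess drug removes active enzyme at a constant fractional rate, giving A(t) = A₀exp(−kt). When DTT arrives, activity is A₁, and the amount lost is A₀ − A₁.

DTT can do two things. It quenches free drug, preserving A₁, and it may restore a fraction f of the loss. Final activity is therefore A₂ = A₁ + f(A₀ − A₁), so f = (A₂ − A₁)/(A₀ − A₁).

The half without DTT keeps decaying, so a gap opens between the halves even when f is zero. That gap cannot establish reversal.

Chemistry sets f. Acid-activated drug makes disulfides, for which f can approach one. Drug kept neutral can instead make reduction-resistant adducts, probably thioethers at benzimidazole carbon 2, leaving f near zero.

Measure f with 5 mM DTT added at about 75%, 50% and 20% activity, and count thiols in desalted samples before and after. Flat activity with no regained thiols suggests a resistant adduct. The bond assignment is tentative, so also reduce under denaturing conditions to check for a buried disulfide.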